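Dear colleague,

When the part you sample changes, the difference is easily credited to the whole. On strips that separate blood, plasma beside the red cells yields more protein, for unknown reasons. Cut there on one strip and farther along on another, and identical blood gives different answers.

Likewise, a young pig's skull grows and shifts relative to its brain. Months later, a surgical opening frames different cortex, and labelled sites hidden under bone seem to have faded. Both readings depend on which piece is examined. Now to your plan.

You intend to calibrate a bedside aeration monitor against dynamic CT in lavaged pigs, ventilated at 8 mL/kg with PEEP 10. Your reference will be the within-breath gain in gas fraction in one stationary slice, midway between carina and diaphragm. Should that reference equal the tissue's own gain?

Your slice is a still opening over moving tissue, so its two readings describe different pieces, as the two cuts do. The direction must come from measurement: gas fraction here can drop about 0.3 percentage points per millimetre towards the hila. Inspiration brings that denser lung into view, so expect a conservative reference, perhaps one point low, which your monitor would inherit.

Laboratories disagree about this gradient, so check yours. Record three adjacent slices together during ventilation, and fit inspiratory gas fraction against position. Measure caudal travel by registering expiratory and inspiratory volume scans. If gas fraction drops cranially, add the drop per millimetre times the travel to your observed gain. That correction is unvalidated, so report both values.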